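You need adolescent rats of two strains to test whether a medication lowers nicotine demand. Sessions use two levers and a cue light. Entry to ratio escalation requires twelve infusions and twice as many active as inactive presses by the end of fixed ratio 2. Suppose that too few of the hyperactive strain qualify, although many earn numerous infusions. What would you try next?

Model answer: Eligibility is decided once and early, which excludes anything that is merely developing slowly. Brain slices from old rats, for instance, need more hours after cutting than younger ones before stimulation weakens their synapses fully.

Here the lagging ability may be lever discrimination, probably because random pressing earns enough cheap nicotine. The rule would then waste usable subjects and overstate the strain's failure to acquire.

I would first establish that their intake is substantial, requiring a three-session mean above the upper 95% confidence limit of the mean for concurrent, same-strain saline controls, in place of twelve infusions. In both strains, rats failing only discrimination would then enter escalation unmedicated. Those reaching 2:1 over a window chosen in advance would count as late acquirers and join the medication test.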